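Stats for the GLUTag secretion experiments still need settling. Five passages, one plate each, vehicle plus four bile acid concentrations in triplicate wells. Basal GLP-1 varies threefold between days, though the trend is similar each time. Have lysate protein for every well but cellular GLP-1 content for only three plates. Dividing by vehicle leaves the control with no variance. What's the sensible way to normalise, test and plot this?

Analyse log-transformed GLP-1 with plate as a blocking factor, and keep fold change for presentation. A threefold difference between days becomes an additive offset that the plate term absorbs, and vehicle keeps its variance. Your n is five.

1. Divide each well's secreted GLP-1 by its lysate protein. First check that protein doesn't fall with dose, since bile acids can damage or detach cells and inflate apparent secretion. If it does, check LDH release before trusting that concentration.
2. Take logs and average the triplicates, giving 25 values.
3. Fit treatment and plate as factors. In R, that is lm(log_glp1 ~ treatment + plate). In Prism, use repeated measures one-way ANOVA with each plate as a row, assuming sphericity to get the same model. Check the residuals for increasing spread or an aberrant plate.
4. Compare each concentration with vehicle using Dunnett's test. Back-transform the differences and their 95% confidence intervals to report fold changes.
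5. Plot the five plate means at each concentration on a log y-axis, joining points from the same plate. Add a second panel showing fold changes with their intervals and vehicle as a reference line at 1. That line needs no error bar, because the intervals already include the uncertainty in vehicle.

If your main question was always whether secretion rises with concentration, a single trend contrast across the ordered doses is usually more powerful. I wouldn't fit an EC50 to four concentrations. A mixed model on individual wells is useful if some are missing, but it needs random effects for both plate and plate by treatment to avoid counting wells as independent.

Use the three plates with cellular GLP-1 as a supporting check, calculating percentage release as 100 × secreted/(secreted + cellular), using total amounts rather than concentrations. Show these descriptively. If the other two plates' lysates are still frozen and were extracted the same way, assaying them would give you that measure for all five.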